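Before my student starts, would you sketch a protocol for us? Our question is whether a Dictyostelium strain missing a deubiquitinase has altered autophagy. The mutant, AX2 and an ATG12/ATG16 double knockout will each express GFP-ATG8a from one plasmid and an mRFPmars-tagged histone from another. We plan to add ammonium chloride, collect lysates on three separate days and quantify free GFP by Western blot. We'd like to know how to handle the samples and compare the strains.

Your student should score free GFP, just as you propose. Red and green tags in ammonium chloride-treated Dictyostelium call for a different readout when they belong to the single fusion RFP-GFP-ATG8a. That protein leaves a joined RFP-GFP fragment with no detectable GFP monomer. Your RFP is on a separate protein, the histone, so the autophagy reporter is GFP-only and cannot give rise to the pair.

1. Select cultures of the three strains with similar GFP-ATG8a expression, and grow them to the same density. A strain that makes less reporter could otherwise seem to cleave less.

2. Divide each culture into an untreated half and an NH4Cl half. A reasonable starting schedule is 100 mM given twice, two hours per treatment. Whatever schedule you adopt, apply it to every strain.

3. Collect equal numbers of cells and lyse them immediately in hot SDS sample buffer to limit breakdown during handling.

4. Put all six samples from a given day on one gel. Probe with anti-GFP and include a loading control. Intact GFP-ATG8a should run at roughly 40 kDa and free GFP at about 26 kDa.

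5. Check that free GFP reproducibly increases with treatment, and by more in AX2 than in the double knockout. This confirms that it responds as an autophagy readout in your hands, though it does not identify the compartment where cutting occurs.

6. Measure free GFP on unsaturated images, subtract background and correct for loading. Record the intact band as well, so that any drift in expression is apparent.

7. Express the treated mutant's value relative to treated AX2 from the same day, and show the double knockout and untreated samples alongside it.

A shift that holds across the independent preparations would support altered autophagy in the deubiquitinase mutant. Once the controls behave as described, use the free GFP band for the strain comparison.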